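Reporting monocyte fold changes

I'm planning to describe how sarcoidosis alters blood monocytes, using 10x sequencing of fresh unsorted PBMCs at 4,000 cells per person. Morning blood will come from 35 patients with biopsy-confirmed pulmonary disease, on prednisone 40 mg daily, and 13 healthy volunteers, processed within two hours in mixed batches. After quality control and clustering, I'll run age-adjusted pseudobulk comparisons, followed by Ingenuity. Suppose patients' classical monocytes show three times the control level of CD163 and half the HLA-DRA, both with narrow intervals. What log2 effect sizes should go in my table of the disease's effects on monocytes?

Your ratios convert easily, but calling them disease effects assumes that everything else cancels between the groups. Morning collection, prompt processing, mixed batches and age adjustment take care of much of that. Prednisone cannot cancel, because every patient takes it and no healthy volunteer does.

That matters especially for these two genes. Glucocorticoids strongly induce CD163 in monocytes and suppress MHC class II expression, including HLA-DRA. To explain your whole result, the drug would need to triple one and halve the other, and both changes are plausible at 40 mg daily. Drawing blood before the morning dose wouldn't reliably remove them, since the effects of daily treatment outlast the drug in plasma. Sarcoidosis could contribute, but its interferon-gamma activity could also raise HLA-DRA, so even the direction of the disease effect is uncertain.

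Narrow intervals only show that you have measured the combined difference precisely. You can't adjust for prednisone when treatment and diagnosis are the same column in the model, and a uniform dose leaves no dose response to examine. Ingenuity would inherit the same problem, quite likely naming dexamethasone or the glucocorticoid receptor as an upstream regulator. Removing known steroid-responsive genes wouldn't fix it either, because they overlap extensively with inflammatory genes.

The values are +1.58 for CD163 and −1.00 for HLA-DRA, but neither belongs in a table of the disease's effects. Report them as "prednisone-treated pulmonary sarcoidosis versus healthy controls", and say that the pattern most likely reflects treatment in large part. To estimate what sarcoidosis itself does, recruit untreated patients, ideally sampling just before prednisone starts and again on treatment. Patients taking a similar dose for another condition would be a useful supporting comparison, but the untreated patients versus healthy volunteers would supply the numbers your table needs.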